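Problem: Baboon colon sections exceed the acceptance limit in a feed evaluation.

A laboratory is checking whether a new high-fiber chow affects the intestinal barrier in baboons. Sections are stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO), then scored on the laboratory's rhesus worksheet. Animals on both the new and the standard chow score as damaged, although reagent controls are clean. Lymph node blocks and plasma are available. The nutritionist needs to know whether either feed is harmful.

Possible cause: The limit belongs to another species. Local staining reflects retention and resident cells as well as leakage. Healthy African green monkeys, for example, exceed healthy rhesus on both markers and overlap some chronically SIV-infected rhesus, despite intact epithelium and nearly LPS-free peripheral nodes. Whether baboons behave similarly must be checked.

Remedy:

1. Replace the limit with a baseline from healthy baboons, stained alongside the test sections and a damaged positive control.
2. Average 100 × positive area / tissue area over 9–12 fields at 200×. Judge any shift against variation among baboons.
3. Trace claudin-3 along three or four stitched stretches at 100×, recording 100 × damaged length / total length.
4. Examine colon and axillary node for both LPS-core and E. coli.
5. Confirm with plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.

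Interpretation: Suspect harm when staining rises above baseline with epithelial breaks and distant spread. Stable staining, continuous epithelium and clean nodes indicate containment, whatever the rhesus worksheet says.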